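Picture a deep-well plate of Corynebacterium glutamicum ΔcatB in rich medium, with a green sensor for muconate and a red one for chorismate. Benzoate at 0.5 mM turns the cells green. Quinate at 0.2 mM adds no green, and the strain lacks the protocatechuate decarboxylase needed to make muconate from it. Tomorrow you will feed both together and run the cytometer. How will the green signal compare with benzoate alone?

Predict that it will be higher. The pathway map tells you where carbon can go, but brightness also depends on how cells take up and process their food. Here, as little as 0.1 mM quinate strengthens the benzoate response. The effect needs QsuB, which feeds the protocatechuate branch of the β-ketoadipate pathway, while benzoate feeds the catechol branch.

How much higher? You have to measure that. Check that your doses are unsaturated and growth is healthy, then run unfed, benzoate, quinate and doubly fed cultures side by side, in biological replicates. Take the green signal with both and subtract quinate alone. Divide by benzoate alone minus unfed. A ratio reliably above one means enhancement.

Next, dilute the quinate, and try cells with only the green sensor, where the boost should persist. Delete qsuB, repeat the four feeds, and it should vanish. Recalibrate both colors afterward, expecting a stronger red response.

The mechanism remains unsettled, and the evidence is fluorescence alone. To claim more muconate, you need HPLC or LC-MS.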